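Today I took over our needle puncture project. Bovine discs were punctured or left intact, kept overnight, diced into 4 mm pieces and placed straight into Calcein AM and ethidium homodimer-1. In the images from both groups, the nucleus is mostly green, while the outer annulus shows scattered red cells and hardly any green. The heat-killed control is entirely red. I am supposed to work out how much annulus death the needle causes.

Even the unpunctured annulus lacks green. Calcein can miss living cells in this dense tissue despite dicing, while ethidium still stains, so roughly 90% viability can look like 3%. Our killed control cannot expose that, because it has no living cells to miss. I will repeat the experiment, giving the pieces 1 mg/mL Collagenase P for 1 hour at 37°C before staining, and include freshly dissected tissue from every region. Only when each fresh region reads above about 85% will I attribute any death to the needle.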